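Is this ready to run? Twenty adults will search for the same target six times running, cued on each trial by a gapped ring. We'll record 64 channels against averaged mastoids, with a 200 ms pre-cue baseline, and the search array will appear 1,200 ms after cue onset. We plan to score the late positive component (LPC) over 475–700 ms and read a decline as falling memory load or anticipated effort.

Overlap from the search array is the usual worry, but yours arrives 500 ms after the window closes.

I also looked at your naming a component in advance from its timing. That misleads when the stimuli put a wave of opposite polarity in the window, because shrinkage then looks like growth. Object photographs can do this: they evoke a frontocentral negative slow wave that fades with repetition, so voltage rises and an LPC reading falsely suggests mounting effort. With those cues, you would establish polarity and topography before choosing a name, and score the earlier N2 and N400 separately.

Your cues, though, are gapped rings, the very kind of simple shape for which the declining LPC is established. Run it as written. Take the mean centroparietal voltage over 475–700 ms for each repetition, and give a decline its conventional reading.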